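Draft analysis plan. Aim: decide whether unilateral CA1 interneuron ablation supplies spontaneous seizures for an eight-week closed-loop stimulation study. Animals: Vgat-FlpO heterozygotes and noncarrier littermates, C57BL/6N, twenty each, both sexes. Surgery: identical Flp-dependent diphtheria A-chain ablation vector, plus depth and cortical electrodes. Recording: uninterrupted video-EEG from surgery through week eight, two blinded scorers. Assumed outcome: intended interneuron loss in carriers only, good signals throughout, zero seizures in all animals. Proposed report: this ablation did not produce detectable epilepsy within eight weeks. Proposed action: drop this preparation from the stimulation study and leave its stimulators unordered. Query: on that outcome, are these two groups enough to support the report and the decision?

Removing CA1 inhibition would generally be expected to cause some seizures, so I want to ask whether a complete absence could be misleading. The most plausible way to miss real epilepsy is for seizures to cluster between recording sessions or occur only soon after ablation. Uninterrupted recording from surgery closes both gaps. Focal, nonconvulsive events could escape a cortical lead, but there are depth electrodes, good signals and two blinded scorers.

Could the manipulation have failed? The assumed outcome includes the intended cell loss in carriers only, which settles that. Might the driver allele matter? An insertion at Vgat could impair inhibition, and that would make me want carriers given a control vector if seizures had appeared. With no seizures anywhere, there is nothing to misattribute to the allele, the vector or the electrodes. The C57BL/6N background may be relatively resistant, and a larger or bilateral lesion might behave differently, but the report concerns only this preparation.

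I also wonder about a positive control. A chemoconvulsant group would show that the rig records seizures, but good hippocampal and cortical signals read directly by people leave little doubt about that, and it would be very unlikely to change the decision.

That leaves numbers and timing. Zero among twenty carriers puts the one-sided 95 percent upper limit on eight-week incidence at about 14 percent. Even that rate would be a poor supply for a closed-loop study, which needs recurrent events in a good share of animals. Epilepsy might emerge later, but the wording is already limited to eight weeks, and the preparation would have supplied nothing over the period tested.

Yes, I am confident that these two groups are enough on that outcome. I would report that the ablation did not produce detectable epilepsy within eight weeks, drop the preparation and leave the stimulators unordered.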